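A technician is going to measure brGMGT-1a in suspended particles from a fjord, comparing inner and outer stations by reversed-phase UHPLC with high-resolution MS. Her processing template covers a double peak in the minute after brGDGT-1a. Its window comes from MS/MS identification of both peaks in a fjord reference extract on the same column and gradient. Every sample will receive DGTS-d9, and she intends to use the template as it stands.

Question 1. When does a preset window miss brGMGT-1a in reversed phase?

It misses when its position has been borrowed from the wrong compounds or the wrong separation. Isoprenoid GMGTs elute a few minutes before their unbridged partners, and assuming the same of brGMGT-1a puts the search too early. Carrying over the normal-phase delay of about 20 minutes puts it much too late.

Question 2. Does her window need any further work?

No. It rests on fragment spectra of brGMGT-1a itself, obtained with the column and gradient that she will use. Nothing about its position was inferred by analogy, and both parts of the double peak are already identified. She can apply the template unchanged.

Question 3. How should she compare the stations?

She should integrate both peaks in her normal way, for example by adding the protonated, ammonium and sodium ion signals where they occur. She should then divide each total by that sample's DGTS-d9 area and compare the normalised brGMGT-1a values between the inner and outer fjord.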